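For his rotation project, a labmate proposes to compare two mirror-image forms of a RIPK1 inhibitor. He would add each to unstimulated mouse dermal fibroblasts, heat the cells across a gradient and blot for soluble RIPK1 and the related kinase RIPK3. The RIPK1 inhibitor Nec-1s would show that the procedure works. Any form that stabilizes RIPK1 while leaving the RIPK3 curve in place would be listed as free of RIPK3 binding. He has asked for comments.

The weak point is letting Nec-1s vouch for both proteins. It stabilizes RIPK1 in these fibroblasts, but in the same unstimulated cells the RIPK3 inhibitor GSK′872 causes no detectable RIPK3 shift, although it binds the purified kinase domain. Both of his forms could bind RIPK3 and still pass.

He should retain the RIPK1 blots and move the RIPK3 comparison to purified mouse kinase domain, accepting that this measures binding outside cells. Each form needs a threefold series from 30 µM, with vehicle and 30 µM GSK′872 alongside. He should use 10 µg protein plus SYPRO Orange dye per 25 µl and compare melting temperatures while heating from 25 to 80 °C at 1 °C per minute.

A four-hour ADP-Glo kinase assay supplies confirmation, using 10 nM enzyme, 10 µM ATP and 1 µM GSK′872 for total inhibition. He should list a form as probably sparing the domain only when it is negative in both tests and GSK′872 is positive in both.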